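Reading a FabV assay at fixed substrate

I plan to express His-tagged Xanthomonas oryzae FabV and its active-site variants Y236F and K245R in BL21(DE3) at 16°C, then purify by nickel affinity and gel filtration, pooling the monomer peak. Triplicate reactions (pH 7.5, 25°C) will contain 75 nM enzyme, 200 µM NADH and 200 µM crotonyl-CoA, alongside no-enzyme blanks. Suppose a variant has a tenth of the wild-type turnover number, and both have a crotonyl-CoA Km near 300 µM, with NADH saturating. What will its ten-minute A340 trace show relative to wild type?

With 200 µM crotonyl-CoA and a Km near 300 µM, both enzymes start at 40% of their maximal rate. That factor cancels in the comparison, so at equal active enzyme concentrations, a tenth of the turnover number gives a tenth of the initial rate.

The substitutions could lower activity by damaging the fold, but most of the protein would have to be inactive for that to explain a tenfold loss. Both changes are conservative, expression at 16°C favours folding, and pooling the monomer peak removes aggregates. Gross misfolding is therefore unlikely if the variants elute like wild type.

Substrate depletion matters more to the shape of the traces. Your NADH gives a starting A340 of about 1.24 in a 1 cm path. Taking a wild-type turnover number of 10 per second as a rough illustration, the initial rates would be 18 and 1.8 µM per minute, or about 0.11 and 0.011 absorbance units per minute. Over ten minutes, wild type would consume roughly 125 µM, slowing as crotonyl-CoA falls, while the variant would consume about 18 µM. The endpoints would then differ about sevenfold, although the initial slopes still differ tenfold. The variant's fall of about 0.11 would be well above the usual NADH drift at pH 7.5, which your blanks measure.

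Expect the variant to show a slow, nearly linear decline in A340, with a blank-corrected initial slope about 10% of wild type. The wild-type trace will be steeper and will probably bend within the ten minutes, so start reading promptly and compare its early slope with the variant's. The assay as planned should show the variant as impaired but measurably active.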